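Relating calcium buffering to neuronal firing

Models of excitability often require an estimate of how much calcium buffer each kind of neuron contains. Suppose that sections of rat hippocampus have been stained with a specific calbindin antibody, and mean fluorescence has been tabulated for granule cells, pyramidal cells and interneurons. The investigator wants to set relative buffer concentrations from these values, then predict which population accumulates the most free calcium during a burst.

Ordinarily, buffer concentration is scaled to brightness. However, a specific antibody may detect its target unequally across neuron types, which could reverse the prediction. How widespread this is remains uncertain.

Before modeling, co-stain sections from several rats with an antibody from another species against a separate epitope. For each antibody, divide every population's background-subtracted mean by the granule cell value, and run the model on each set. Retain predictions that agree in direction and differ little relative to the effect. Conflicts require independent protein measurement, and even agreement does not prove that brightness is proportional to concentration.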